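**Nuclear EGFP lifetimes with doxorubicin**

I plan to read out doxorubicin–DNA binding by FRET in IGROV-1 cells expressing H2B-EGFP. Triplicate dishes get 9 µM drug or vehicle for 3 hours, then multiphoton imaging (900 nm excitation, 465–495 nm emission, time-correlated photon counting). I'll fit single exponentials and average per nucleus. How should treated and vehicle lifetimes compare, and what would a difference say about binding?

The signal starts with EGFP held on nucleosomes. Doxorubicin enters the cell, some is pumped out or trapped in acidic vesicles, and much intercalates into DNA. Its absorption overlaps EGFP emission, so drug within a few nanometres can accept energy and shorten the donor lifetime.

Could the drug shorten the lifetime of any EGFP, tethered or not? Collisional quenching is inefficient because the chromophore is buried, and FRET to randomly dispersed acceptors needs roughly millimolar concentrations. Free drug should be around a hundredfold below that or more. Intercalation is what concentrates acceptors beside the donor, so nonspecific quenching should be minor.

At detection, doxorubicin's own short-lived fluorescence could imitate FRET, but it lies mainly above 550 nm. The 465–495 nm window excludes it, while sacrificing much of the EGFP light. The fit then merges quenched and unquenched donors, including any H2B displaced by the drug, which understates the quenching without reversing it.

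Treated nuclei should therefore show shorter lifetimes than vehicle nuclei, falling from roughly 2.3–2.5 ns by perhaps a few tenths of a nanosecond. That difference is good evidence of doxorubicin binding to chromatin. It gives a relative measure of binding, rather than an absolute occupancy or affinity.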